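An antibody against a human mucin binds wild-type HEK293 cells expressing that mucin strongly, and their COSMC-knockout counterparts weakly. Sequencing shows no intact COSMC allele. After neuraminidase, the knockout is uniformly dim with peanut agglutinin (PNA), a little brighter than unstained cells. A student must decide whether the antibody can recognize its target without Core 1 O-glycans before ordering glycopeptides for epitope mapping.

The whole knockout population still binds a little PNA.

**What could that mean?** Real Core 1 may remain. Lectin evidence, still limited, suggests that the presumed pseudogene COSMC2 inefficiently replaces COSMC as chaperone for the synthase C1GALT1.

**Does weak antibody binding prove independence from Core 1?** No. The antibody could be recognizing that remainder, however complete the editing.

**What should precede the order?** Express the mucin equally in C1GALT1-knockout cells and repeat both stains. Lower PNA suggests that the COSMC knockout retained Core 1, while persisting mucin-specific antibody binding supports independence.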